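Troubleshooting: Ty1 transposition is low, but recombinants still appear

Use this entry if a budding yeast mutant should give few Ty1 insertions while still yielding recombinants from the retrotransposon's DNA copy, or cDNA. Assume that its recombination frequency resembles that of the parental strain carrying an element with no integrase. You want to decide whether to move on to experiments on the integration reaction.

**Interpretation.** The resemblance does not locate the defect. Ty1 needs integrase to make cDNA, so your reference is itself impaired before integration. Even for plasmid-expressed Tf1 in fission yeast, removing integrase leaves less recombination than disabling its active site, about half of normal against two-thirds. Those fractions belong to Tf1, and Ty1 needs its own measurements.

**Action.** In the parental strain, test intact Ty1, the integrase-free element and an active-site mutant side by side. Use one reporter and three or more independent isolates each. Check that both mutants give only background transposition and that the catalytic mutant has normal integrase abundance. Induce in liquid and score recombinants per viable cell.

Adopt the catalytic mutant as the reference if it is consistently higher, then reassess your host using a margin based on replicate variation. Blot the host for integrase and the structural protein Gag, and set it aside if either falls by half or more.

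**Decision.** If recombination falls short, measure cDNA next. If recombination and both proteins pass, proceed to the integration experiments.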